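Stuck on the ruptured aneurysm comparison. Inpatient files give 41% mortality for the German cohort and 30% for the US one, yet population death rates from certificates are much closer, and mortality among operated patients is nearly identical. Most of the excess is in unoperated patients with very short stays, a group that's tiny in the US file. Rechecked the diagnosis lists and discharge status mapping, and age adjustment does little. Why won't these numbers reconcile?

Most likely the two files count different patients because of billing rules. In the US, someone who dies in the emergency department before formal admission is generally billed as an outpatient and never enters the inpatient file. In Germany, the same patient is usually billed as an inpatient, even if death follows within hours. That would explain the short-stay unoperated group, the matching operative mortality and the closer certificate rates.

How much of your gap this explains needs checking. Tabulate deaths by length of stay, looking for an unusually small US share on day zero. Then drop all same-day stays, deaths and survivors, operated or not, from numerator and denominator in both cohorts, and see whether the gap narrows. Define these by identical admission and discharge dates where available, since German data may record same-day cases as one day. This removes the sickest patients, so it understates mortality and can hide differences in early care. It also misses short overnight stays.

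The proper fix is to add US emergency department deaths with rupture as the first-listed diagnosis to both numerator and denominator. If you're using the National Inpatient Sample, the Nationwide Emergency Department Sample gives weighted estimates of those, and Medicare outpatient claims do the same job for a Medicare cohort. Add only deaths without admission, to avoid double counting. For scale, going from 30% to 41% takes about 19 extra deaths per 100 US admissions. Expect some shortfall, since ruptures dying before imaging may be coded as cardiac arrest. Check that day-zero death shares converge and that both corrections give similar German-to-US ratios.

If a gap remains, look at transfers and hospice next. A US patient discharged to hospice counts as a survivor, and a transferred patient in either country can appear twice, once as an unoperated survivor. Count hospice discharges as deaths in a sensitivity analysis, and link transfers into episodes or exclude the transferring record. Only then would I consider real differences in who reaches hospital alive or is offered repair.

If you can't get emergency data, report the ratios with and without same-day stays, plus operative mortality alongside repairs and certified deaths per 100,000 population, all standardized for age and sex. State that uncorrected inpatient mortality isn't comparable, and don't read the 11-point gap, or what remains of it, as a difference in quality of care.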